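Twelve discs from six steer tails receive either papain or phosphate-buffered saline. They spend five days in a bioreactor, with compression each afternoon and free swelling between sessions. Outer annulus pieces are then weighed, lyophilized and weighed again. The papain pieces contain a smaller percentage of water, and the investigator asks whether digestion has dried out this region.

Both groups start at native hydration N. Controls finish at N + a and treated discs at N + b, so their difference is b − a. Treated water loss and control swelling both make this negative. Papain tissue can thus look dehydrated even when b is zero.

Separating the terms requires N. Repeat with each animal's discs randomized to both treatments and to sampling on dissection day. Within animals, calculate a = saline − fresh and b = papain − fresh, with confidence intervals. Only negative b supports dehydration. Control swelling is inconsistent across laboratories, so check a yourself.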